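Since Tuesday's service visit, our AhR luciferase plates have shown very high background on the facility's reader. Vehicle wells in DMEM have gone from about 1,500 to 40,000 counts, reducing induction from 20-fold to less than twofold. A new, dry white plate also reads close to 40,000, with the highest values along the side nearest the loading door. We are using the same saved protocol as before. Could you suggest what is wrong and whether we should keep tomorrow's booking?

The likeliest cause is a light leak around the loading door, perhaps from a seal or panel left unseated during servicing. A dry plate giving the same counts rules out your cells and reagents, and the gradient points toward the door. Keep the booking provisionally, and ask the facility to run these checks today.

1. Read an empty plate that has been kept in the dark, then repeat with the room lights off and the door covered with blackout cloth, leaving the vents clear. A large drop confirms a leak, which the engineer should repair.
2. If nothing changes, reread the plate after ten minutes inside. Falling counts suggest plate afterglow, which a dark delay will reduce. A steady gradient suggests internal stray light, such as an unshielded indicator, and also needs the engineer.
3. Compare gain, integration time and read height with an older run, since servicing can change calibration or defaults behind a saved protocol. This alone would not readily explain the gradient.

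Go ahead tomorrow if the empty plate reads evenly and well below your old 1,500-count vehicle signal, and spare control wells show roughly the usual induction. A temporary cover is fine if it achieves that.

Otherwise, use another luminometer or, if your kit allows, freeze lysates at −80 °C before adding substrate. Avoid rescuing the affected plates by background subtraction, and ask the facility to alert other luminescence users.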